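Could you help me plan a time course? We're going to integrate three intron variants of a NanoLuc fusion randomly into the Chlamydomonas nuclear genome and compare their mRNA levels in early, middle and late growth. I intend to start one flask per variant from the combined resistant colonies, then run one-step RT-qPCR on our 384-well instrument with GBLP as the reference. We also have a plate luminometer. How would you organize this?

What goes into the flasks matters most. Resistant colonies are often mostly non-expressers, and RT-qPCR on such pools can look flat even when luciferase activity differs roughly tenfold.

The share that expresses differs widely between labs, so first assay 96 random clones per variant against the untransformed parent. If most express for all three, try your combined colonies, switching to selected clones if activity differs but mRNA does not. If only a minority express for any variant, do the following for all three.

1. Grow about 160 random clones per variant in 200 µL TAP for three days.
2. Mix 50 µL culture with 50 µL Nano-Glo, read luminescence, subtract the parent's signal and divide by chlorophyll fluorescence.
3. Expand and retest the best five, then start each flask with equal cell numbers of them.
4. At each time point, prepare DNase-treated RNA from about 3 × 10^7 cells. Require signal well clear of parental and no-reverse-transcriptase controls.
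5. Take transgene Cq minus GBLP Cq, subtract the control variant's value at that time to get ΔΔCq, and calculate 2^(−ΔΔCq).

Label the curves as top expressers, and list each variant's fraction expressing beside them.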